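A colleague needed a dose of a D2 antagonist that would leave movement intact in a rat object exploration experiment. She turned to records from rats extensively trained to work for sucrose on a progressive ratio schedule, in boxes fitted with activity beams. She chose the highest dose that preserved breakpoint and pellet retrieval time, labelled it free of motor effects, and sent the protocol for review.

The dose was cleared using trained behaviour, but the new experiment depends on spontaneous behaviour. A rat may still respond to familiar cues and retrieve pellets promptly under dopamine blockade that makes it roam less. In an object test, that loss of movement could be mistaken for a loss of interest.

She should return to the beam records. At each dose, she should divide the counts in each zone by session minutes, which corrects for rats stopping at different times, and compare them with the same rat's matched vehicle rates. A decline across all zones suggests general motor suppression and argues against that dose, however normal retrieval looks. A decline only beside the response site points more towards engagement with the task.

The evidence that activity can give way first is slim and comes from touchscreen work in mice. Neither the ordering nor its size can be assumed for rats making a different response. She should therefore pilot her candidate dose against vehicle in the empty arena, at the intended injection delay, and measure locomotion directly.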